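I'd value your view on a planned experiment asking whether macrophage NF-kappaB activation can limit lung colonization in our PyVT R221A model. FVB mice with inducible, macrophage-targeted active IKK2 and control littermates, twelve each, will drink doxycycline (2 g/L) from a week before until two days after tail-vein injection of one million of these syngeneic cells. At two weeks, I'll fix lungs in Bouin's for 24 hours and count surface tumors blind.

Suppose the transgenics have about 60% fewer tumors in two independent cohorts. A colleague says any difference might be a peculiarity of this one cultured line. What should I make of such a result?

What I notice first is that your manipulation is entirely in the host. Both groups get the same cells, so whatever quirks R221A has picked up in culture go into transgenics and controls alike. Those quirks could set how well the line colonizes lung, but they can't by themselves create a difference between genotypes. Something about the mice has to do that.

So what would have to be true for your colleague's point to bite? The line might be unusually sensitive to what activated macrophages do, for instance to reactive oxygen species or TNF. That's possible, and another line might respond less or not at all. But the effect on R221A would still be real, and you're asking whether activation can limit colonization in this model. The objection would only change the answer if you claimed the same for mammary tumors in general.

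As for the comparison itself, the cells are syngeneic, the controls are littermates, and everyone drinks doxycycline, so strain background and the drug's own effects are shared. A 60% reduction, counted blind with twelve mice per group and seen in two independent cohorts, would be hard to put down to chance or one odd flask.

The timing is informative too. Doxycycline stops two days after injection, so induction centers on the period when cells arrive and first have to survive. The drug and the inflammation will take some days to fade, but the result would suggest that activation around seeding is enough, without continuous dosing through outgrowth.

I'd take it at face value: activating NF-kappaB in macrophages before and around tumor cell arrival reduces lung colonization by PyVT R221A cells in FVB mice, by about 60% as measured by surface tumors at two weeks. Give the confidence interval, name the line in your claim, and run the experiment as planned.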